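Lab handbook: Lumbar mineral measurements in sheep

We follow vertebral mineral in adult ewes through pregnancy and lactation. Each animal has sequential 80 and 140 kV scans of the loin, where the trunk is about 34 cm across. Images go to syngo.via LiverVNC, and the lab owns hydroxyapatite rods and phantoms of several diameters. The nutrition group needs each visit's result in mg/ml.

1. Scan the rods, including a blank, in ewe-sized and head-sized phantoms. At each size, fit 80 kV HU against 140 kV HU. The slope is the dual-energy ratio. It can rise with diameter in sequential scans but fall in split-filter scans, so predicting any correction's bias requires your own trend.
2. Enter the ewe-sized slope and disable the iodine beam-hardening correction. This matters most, because the correction assumes a head-sized iodine ratio and adjusts it further than calcium needs. Left on, it leaves mineral in the virtual non-contrast image and makes concentrations about a fifth too low. With split-filter data, it can saturate values at either extreme.
3. Choose basis materials matching the background, then calibrate enhancement against mg/ml at ewe size, since the conversion depends on size and settings.
4. Compare the subtracted rods with the blank. Residuals that climb with concentration mean the ratio is too high, and falling ones mean it is too low. Evidence across systems is thin, so repeat this check after equipment or software changes.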